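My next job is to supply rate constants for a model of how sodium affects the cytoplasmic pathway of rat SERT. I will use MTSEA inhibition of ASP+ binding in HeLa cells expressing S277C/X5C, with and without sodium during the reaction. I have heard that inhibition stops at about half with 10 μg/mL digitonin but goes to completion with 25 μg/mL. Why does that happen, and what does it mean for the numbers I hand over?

The cause is incomplete modification. Cys277 faces the cytoplasm, and in poorly permeabilized cells MTSEA fails to modify all the transporter, even at 5 mM. The untouched protein goes on binding. I must not give the model a modified state with half the normal binding, or rates distorted by poor access.

So both ionic conditions get 25 μg/mL digitonin. That nearly eliminates uptake, but leaves me over half the binding signal.

I will react cells with 1 μM to 5 mM MTSEA plus detergent for five minutes at 22 °C, then wash into a common binding buffer. After five minutes in 10 μM ASP+ and three fast washes, I will quantify membrane fluorescence alone. I will subtract the 10 μM fluoxetine background and normalize to matching digitonin-treated cells without MTSEA. The X5C parent goes alongside, and should be inhibited a few hundred times more slowly.

Each molar IC50 gives k = ln(2)/(300 s × IC50). I will hand over only rates measured at 25 μg/mL.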